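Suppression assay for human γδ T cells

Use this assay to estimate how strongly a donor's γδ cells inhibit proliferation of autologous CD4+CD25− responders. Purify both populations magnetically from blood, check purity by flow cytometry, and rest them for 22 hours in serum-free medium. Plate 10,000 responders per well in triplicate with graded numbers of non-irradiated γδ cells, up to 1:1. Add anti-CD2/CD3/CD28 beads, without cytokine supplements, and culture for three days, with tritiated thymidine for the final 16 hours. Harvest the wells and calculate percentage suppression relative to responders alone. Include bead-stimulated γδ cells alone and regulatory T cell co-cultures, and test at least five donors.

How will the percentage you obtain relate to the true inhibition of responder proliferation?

Tritiated thymidine labels every cell making DNA during the pulse, and harvesting pools the whole well. The calculation, 100 × (1 − co-culture counts / responder-only counts), therefore measures responder inhibition only if the added cells incorporate very little.

That is not a safe assumption for non-irradiated γδ cells. The beads stimulate them too, and although they often make too little interleukin-2 to divide well alone, activated CD4 responders supply it. By the final 16 hours of a three-day culture, some can be in S phase. At 1:1 they make up half the cells plated, so even modest division matters.

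The γδ-only wells cannot settle this, because they lack responder-derived interleukin-2. Their counts may be near background while the same cells divide in co-culture, so subtracting them can undercorrect. The regulatory T cell wells show that the assay can detect suppression, but say nothing about γδ division.

The percentage will therefore tend to underestimate true inhibition. As an illustration, suppose responders alone give 20,000 counts per minute and fall to 8,000 in co-culture, a true inhibition of 60%. If γδ cells add 5,000, you will calculate only 35%. The gap can widen at higher γδ numbers, flattening the dose response, and will vary between donors. It may be small where responder interleukin-2 is strongly suppressed, but the counts cannot tell you its size. A clear reduction still indicates inhibition, whereas a weak or absent one does not exclude it.

To measure inhibition directly, label the responders with a division-tracking dye and analyze live CD4-positive, γδ TCR-negative cells by flow cytometry, allowing about four days for divisions to resolve. Parallel wells with irradiated γδ cells are a useful check, although irradiation may alter their activity. Report thymidine results alone as a likely lower bound on inhibition.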